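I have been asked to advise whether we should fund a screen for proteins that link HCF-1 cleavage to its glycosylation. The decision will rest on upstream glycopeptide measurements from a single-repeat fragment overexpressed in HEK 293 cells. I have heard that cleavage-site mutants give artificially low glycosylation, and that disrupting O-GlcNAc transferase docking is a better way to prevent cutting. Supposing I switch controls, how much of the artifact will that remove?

A quick comparison with a glutamate mutant would credit cleavage with a difference caused by the substitution, and we could fund a screen to explain an artifact. The likely cause is trapping of the enzyme, although my decision does not require that explanation to be right.

In this system, switching should remove essentially all of the misleading drop, because a docking mutant is glycosylated almost like wild type. That is best established for one upstream peptide. I cannot promise a number of percentage points, since the drop is visible by mass spectrometry but its size is uncertain.

First I will check peptide coverage. If the serine- and threonine-rich region needs engineered lysines to yield tryptic peptides, they will go into every construct, and I will verify that they change neither cleavage nor overall glycosylation.

Next I will replace repeat threonines 17, 19, 21 and 22 with alanine, leaving glutamate 10 alone. The upstream region binds the enzyme independently, so it can still be modified. For confirmation, I will delete the whole recognition sequence, docking residues included. I will express both beside wild type at matched levels and make sure neither is cleaved.

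Then I will run the mutants, the wild-type precursor and its product separately by LC-MS/MS. For the same upstream peptide, each glycoform's fraction is its signal divided by the summed signal of all forms, including the unmodified one. Similar distributions mean that cleavage contributes little. Any binding comparison I add must contain UDP-GlcNAc, because using UDP or omitting the donor hides the tighter binding of cleavage-site mutants.

A claim about full-length protein or native expression would need a replicated, expression-matched comparison of wild type and both kinds of mutant in that setting. For this proposal, I will use the docking mutant and deletion, and advise against any screen justified only by a glutamate substitution.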